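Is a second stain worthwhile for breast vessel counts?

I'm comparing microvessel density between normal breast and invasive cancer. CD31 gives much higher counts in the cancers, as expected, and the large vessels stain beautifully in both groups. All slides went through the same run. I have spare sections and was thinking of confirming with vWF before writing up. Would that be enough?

Use those sections for CD36 plus CD31. Both CD31 and vWF can be undetectable in most normal lobular capillaries, which stain for CD36 instead. Cancer vessels are mainly CD31-positive and CD36-negative. Your two stains could therefore agree while both exaggerating the increase. Those beautiful large vessels tell you little about capillary detection.

Put the antibodies in separate channels, set cutoffs with no-primary controls, and titrate CD31 on the lobular capillaries. Pick fields anatomically, keeping stroma within lobules, between lobules, and in tumors separate. Ignore fat cells and CD31-positive plasma cells (vimentin helps with the latter). Before accepting CD36-only structures, look for red cells in single file, surrounding laminin, and continuity with CD31-positive vessels.

Now count anything vascular with either marker once, treating pericytes as part of their vessel, and divide by area. Report the proportions carrying each marker alone and both together.

Not every lab sees this pattern, so calculate your cancer-to-normal ratio with and without the CD36-only vessels. The difference shows how much it matters in your hands.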